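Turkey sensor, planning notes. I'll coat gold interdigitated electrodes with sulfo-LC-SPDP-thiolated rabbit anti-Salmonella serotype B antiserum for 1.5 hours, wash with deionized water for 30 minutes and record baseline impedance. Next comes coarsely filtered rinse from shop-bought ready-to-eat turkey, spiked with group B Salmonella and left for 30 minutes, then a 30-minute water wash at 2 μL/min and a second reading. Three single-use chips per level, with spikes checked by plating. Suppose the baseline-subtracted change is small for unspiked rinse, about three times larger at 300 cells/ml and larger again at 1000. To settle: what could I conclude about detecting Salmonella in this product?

Impedance responds to material retained on the electrodes, whatever its identity. If this sensor later gave a wrong answer despite good blanks and plate counts, the unseen step would be the assumption that the retained material was Salmonella.

Other bacteria could stick to the coating or bind unrelated antibodies in the whole antiserum, and a gentle water wash might leave some behind. To explain these results, however, they would have to increase with the spike. Provided the same rinse is used throughout, its resident organisms, protein and fat are present at every level, and their contribution is already measured by the small unspiked response. Cooked, ready-to-eat turkey also usually carries few E. coli. Background flora is therefore an unlikely cause of a threefold, dose-dependent rise, although an older pack with heavy spoilage growth could behave differently.

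The spike could also introduce broth or salts that the blank lacks, which matters because readings in deionized water are sensitive to stray ions. Yet reaching 300 cells/ml from a dense culture takes roughly a millionfold dilution, leaving negligible broth compared with the solutes already in turkey rinse. Both readings also follow a water wash. Matching the final diluent volume across samples leaves little room for this explanation.

The reasonable conclusion is that the sensor detects group B Salmonella added to this turkey rinse at 300 cells/ml, the lowest level tested, with a larger response at 1000 and about an hour needed for binding and washing. That concentration refers to rinse and does not establish a formal detection limit or recovery from contaminated meat. Nor does it show that a negative pack is safe, since absence in 25 g normally requires enrichment. A broader claim of selectivity would need an E. coli challenge and several product lots, but the spiked-rinse result stands.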